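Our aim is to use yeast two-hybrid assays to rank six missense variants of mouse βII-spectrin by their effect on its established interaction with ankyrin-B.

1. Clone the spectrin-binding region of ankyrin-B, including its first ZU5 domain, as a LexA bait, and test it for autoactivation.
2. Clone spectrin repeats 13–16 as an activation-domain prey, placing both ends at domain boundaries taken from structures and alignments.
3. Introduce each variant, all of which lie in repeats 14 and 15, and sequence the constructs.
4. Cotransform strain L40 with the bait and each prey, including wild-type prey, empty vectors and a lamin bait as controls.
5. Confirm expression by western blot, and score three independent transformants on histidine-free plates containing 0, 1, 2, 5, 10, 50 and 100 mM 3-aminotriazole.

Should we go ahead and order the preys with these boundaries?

Ankyrin's first ZU5 domain binds β-spectrin across repeats 14 and 15, and recognition depends on the linker and the angle between those repeats. My first concern with any fragment would be that a cut had disturbed this arrangement, because spectrin helices run continuously from one repeat into the next. Here there is a whole repeat on either side, and the ends follow structural boundaries. Any fraying should be about a hundred residues from the binding repeats, so the variants should sit in much the same local setting as in the full protein.

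I also considered whether the extra repeats make the prey too large. Four repeats of about 106 residues come to roughly 50 kilodaltons, or around 60 to 65 with the activation domain, and form a rod about 20 nanometres long. That is an ordinary size for a two-hybrid prey, and the vector's nuclear localisation signal should handle it. The fragment also lacks the actin-binding region, the sites that initiate pairing with α-spectrin and the membrane-binding PH domain, so I see little reason to expect it to be held elsewhere in the cell. Trimming to repeats 14 and 15 would gain little and bring the cut ends closer to the variants.

The native interaction is tight, so a modest loss of affinity could be invisible on plain histidine-free plates. The aminotriazole series already addresses that by spanning a hundredfold range, with close steps at the low end for weak binders and high concentrations to challenge strong ones. I would expect it to sort the variants into ordered groups, although those with similar effects may tie.

The other ways I can see this misleading you are covered too. The autoactivation test and empty vectors address growth without an interaction, lamin addresses a sticky prey, and sequencing excludes unintended changes. The western blot should expose a variant that grows poorly because little protein is present, and three transformants guard against an unrepresentative colony.

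I am confident that these boundaries suit the question. Go ahead and order the preys as repeats 13 to 16.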